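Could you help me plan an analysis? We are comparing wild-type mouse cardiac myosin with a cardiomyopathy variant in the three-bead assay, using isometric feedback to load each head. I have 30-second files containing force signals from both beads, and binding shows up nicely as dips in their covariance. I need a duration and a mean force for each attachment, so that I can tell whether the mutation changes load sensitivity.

The main thing to guard against is counting one attachment as several. During feedback, covariance can jump for a few milliseconds although the head remains bound, and demanding a complete return to the unbound level won't exclude this. Those breaks inflate detachment rates and flatten their load dependence. Early pieces also lose apparent force, because you would subtract a loaded baseline. Work in this order.

1. Compute sliding covariance with the shortest window that separates the two states, usually 8–15 ms. Fit two Gaussians to each file's values.

2. Collect candidates that run from the unbound mean to the bound mean and back. Place their edges at the threshold giving the least overlap between distributions. Keep even the shortest for now.

3. Estimate the motor bead's baseline and noise from long unbound periods nearby. This is the bead whose trap is steered.

4. Test every gap. Combine the candidates on either side only if it lasts less than two windows and motor-bead force fails to come back to baseline, within that noise. With a 9 ms window, the limit is 18 ms. Timing alone would swallow true rebindings.

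5. Only now remove events below the dead time of two windows. Removal alone would leave the longer fragments uncorrected.

6. Average motor-bead force from 2 ms after binding until 2 ms before final release. Subtract the baseline following that release. You can start with a 4 ms delay, provided force has relaxed by then on your setup.

7. Fit rate against force, allowing for the dead time.

Plot the combined events over the force record to confirm that load persists. Look closely near zero force, where the test is uninformative, and remember that sluggish feedback can hide a real release. The spikes' cause and frequency are unsettled, and the gap limit is a working rule. For each protein, report the fraction merged, and refit with other limits and with no merging.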